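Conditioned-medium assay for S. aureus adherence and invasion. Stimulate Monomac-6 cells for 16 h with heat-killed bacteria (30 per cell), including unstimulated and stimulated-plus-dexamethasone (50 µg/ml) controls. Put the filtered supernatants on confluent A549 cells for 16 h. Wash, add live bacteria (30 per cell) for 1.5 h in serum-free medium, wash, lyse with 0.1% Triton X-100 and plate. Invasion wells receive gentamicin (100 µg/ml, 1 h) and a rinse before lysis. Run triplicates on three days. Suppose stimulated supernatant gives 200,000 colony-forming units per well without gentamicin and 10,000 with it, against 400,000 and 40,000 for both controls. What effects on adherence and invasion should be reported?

Report that stimulated supernatant roughly halves adherence and lowers intracellular bacteria by 75% relative to either control. Invasion per cell-associated bacterium is also halved, from 10% to 5%.

Wells without gentamicin count surface-bound and internalised bacteria together, while gentamicin wells count only the internalised ones. Total association therefore falls from 400,000 to 200,000 colony-forming units. By subtraction, surface-adherent bacteria fall from 360,000 to 190,000, a 47% reduction. Intracellular bacteria fall from 40,000 to 10,000. That fourfold drop combines a twofold drop in association with a twofold drop in the fraction internalised.

Because counts are per well, loss of A549 cells could in principle lower them. To explain this result, however, about half the monolayer would have to disappear specifically in the stimulated-supernatant wells. Confluent A549 cells generally tolerate overnight exposure to inflammatory cytokines well, and loss on that scale would leave obvious bare patches. The live challenge lasts only 1.5 h, and all groups share the same inoculum and washes. Simply having fewer cells would also lower both counts in proportion, leaving the internalised fraction near 10%. Cell loss is therefore an unlikely explanation for these numbers.

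The dexamethasone control matches the unstimulated control despite having received the same heat-killed bacteria. This supports a steroid-sensitive inflammatory response as the cause and argues against leftover bacterial material simply blocking attachment.

Average the triplicates within each day and present the three days as independent replicates, with their spread. Relative to controls, enter adherence as 53%, invasion as 25% and invasion efficiency as 50%.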